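When one compound acts on two things that feed the same measurement, you see only their sum. Cardiac physiologists give ranolazine to block a sodium current and shorten the action potential. In mouse cells the current falls, yet the action potential grows longer, probably because other currents are affected.

Enzymologists add valinomycin to relieve the voltage holding back a membrane enzyme. With one nitric oxide reductase, it also slows the enzyme directly, which can hide the expected acceleration. Notice that both reagents do their advertised jobs and still mislead.

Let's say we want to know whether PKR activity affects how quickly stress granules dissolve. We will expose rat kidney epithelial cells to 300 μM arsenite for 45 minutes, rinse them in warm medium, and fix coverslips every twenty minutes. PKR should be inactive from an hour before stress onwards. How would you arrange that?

A chemical blocker would put us in the same position. Our granule count, like pulse length or enzyme rate, sums several influences, and proving that PKR was inhibited would exclude none of the others. If the drug hindered assembly, empty cells during recovery could pass for rapid dissolution.

The usual PKR inhibitor, C16, does hinder it. An hour's pretreatment at 5 μM, continued through arsenite, leaves hardly any granules although eIF2α phosphorylation is unchanged. The accompanying movement of nuclear HuR and TIA-1 into the cytoplasm is a possible explanation.

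I would therefore remove PKR genetically, and verify by endogenous YB-1 staining that granules are present before the rinse. Qualify any drug first by staining HuR, with and without stress. If its nuclear to cytoplasmic ratio falls below vehicle, look for another dose or schedule before timing anything.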